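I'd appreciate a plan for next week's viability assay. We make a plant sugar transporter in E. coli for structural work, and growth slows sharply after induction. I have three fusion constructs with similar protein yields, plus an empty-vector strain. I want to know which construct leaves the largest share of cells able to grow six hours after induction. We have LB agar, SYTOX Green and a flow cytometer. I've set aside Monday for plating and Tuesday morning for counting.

The change that matters most is to extend the counting through the week and possibly beyond. Cells stressed by what they produce can take about five days to finish forming colonies, and nearly identical constructs can differ in their delay. Tuesday's numbers would blend recovery speed with survival, so you could reject the most viable strain just because it restarts slowly.

1. Grow independent cultures of each construct and the empty-vector control. Sample them six hours after induction, and measure total cells/mL by cytometry.
2. Spread several dilutions on LB without antibiotic. Keep them all, since a nearly bare plate may become the countable one. Carry blank plates throughout to detect contamination.
3. Incubate overnight at 37°C. On Tuesday, mark the colonies and record a provisional count.
4. Transfer the plates to room temperature and keep them from drying. Mark and record fresh colonies daily, allowing at least five days.
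5. Finish when every strain has passed two consecutive days with no fresh colonies.
6. Select plates with roughly 30–300 final colonies. Calculate CFU/mL = colonies / (mL plated × dilution), entering a thousandfold dilution as 0.001.
7. Divide CFU/mL by total cells/mL, and rank the constructs by this culturable fraction. The healthy control should come close to one. Give time to plateau separately, since a slow strain may survive well or badly.
8. Divide each Tuesday count by its final count. Overnight comparisons are defensible only if these ratios are alike.

You can also stain Monday's samples with SYTOX Green and report both results. The stain cannot replace the plates, because cells with intact membranes may never form colonies.

Five days is a starting estimate from sparse evidence on fatty acid producers. Your strains may need more time, or may add nothing after the first night. The daily counts will tell you, and you should repeat them whenever the construct or harvest time changes.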